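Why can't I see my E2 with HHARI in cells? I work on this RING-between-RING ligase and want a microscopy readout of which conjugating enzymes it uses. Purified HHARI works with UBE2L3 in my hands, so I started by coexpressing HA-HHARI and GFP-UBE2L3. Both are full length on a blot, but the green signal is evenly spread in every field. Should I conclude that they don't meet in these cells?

No. E2 contacts are transient, so a true partner fused to GFP can remain diffuse. Make both proteins multivalent.

Parkin shows why this helps. Its inactive C431A mutant barely reaches depolarized mitochondria with GFP or HA, because it cannot deposit ubiquitin to create more docking sites. With oligomeric Ash, or even dimeric GST, it accumulates by binding the scarce phospho-ubiquitin already there. Self-association can likewise make weak E2 binding visible.

Fuse Ash to HHARI with its catalytic cysteine changed to alanine, which blocks ubiquitin transfer. Coexpress UBE2L3 fused to tetrameric Azami-Green. Keep the E2's own catalytic cysteine, since loaded ubiquitin stabilizes binding. Then look for green foci, without expecting them to be mitochondrial as Parkin's are.

Run Azami-Green alone and binding-defective UBE2L3 F63R in parallel, both of which should lack ligase-dependent foci. Also image each E2 fusion without the ligase, because some form puncta anyway.

Foci demonstrate binding only, and HHARI binds E2 while autoinhibited. Test actual use with active enzyme in a ubiquitination assay, after verifying E2 loading.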